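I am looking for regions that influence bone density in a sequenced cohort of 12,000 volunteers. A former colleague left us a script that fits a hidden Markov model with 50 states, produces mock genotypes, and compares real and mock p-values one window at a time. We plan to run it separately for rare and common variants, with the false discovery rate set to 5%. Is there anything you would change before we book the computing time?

I would replace the generator in both runs. With one-window-at-a-time p-values, those mock genotypes, or knockoffs, can admit excess false discoveries at either frequency, even using 50 states.

Sequential regression tends to calibrate better. Group tightly linked variants, predict each variant successively from neighbors outside its group plus knockoffs already made, and add shuffled residuals.

Calibration depends on generator and score together, so put hundreds of traits with planted causal variants through your complete script. The share of selected windows lacking one, taking empty lists as zero, should average 5% or less.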